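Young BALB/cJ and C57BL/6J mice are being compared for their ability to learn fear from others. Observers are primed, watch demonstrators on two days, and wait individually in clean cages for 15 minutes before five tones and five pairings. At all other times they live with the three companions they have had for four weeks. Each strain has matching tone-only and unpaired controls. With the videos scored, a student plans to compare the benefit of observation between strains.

**1. Could the individual cages have undermined learning?**

That concern arises when C57BL/6J observers live alone from about a day before observation, which, on limited evidence, weakens their later conditioning. These mice stay with familiar companions before and between sessions. A 15-minute hold is standard, so the student can proceed with the planned comparison.

**2. How is that comparison made?**

For each trial, calculate 100 × time immobile ÷ time scored. Score 30 seconds when the tone comes alone and the first 28 when it ends in shock. Average trials 1–6 for socially acquired fear and trials 7–10 for direct acquisition. Within each strain, subtract the tone-only control mean from the observer mean. Test the strain-by-observation interaction, accounting for cage, and use the unpaired controls to assess nonassociative freezing.

**3. How should a smaller benefit in BALB/cJ mice be read?**

Provided that scores are below ceiling, it would indicate a strain difference in this assay. BALB/cJ mice tend to show little socially acquired freezing, and no housing correction or additional cohort is needed.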